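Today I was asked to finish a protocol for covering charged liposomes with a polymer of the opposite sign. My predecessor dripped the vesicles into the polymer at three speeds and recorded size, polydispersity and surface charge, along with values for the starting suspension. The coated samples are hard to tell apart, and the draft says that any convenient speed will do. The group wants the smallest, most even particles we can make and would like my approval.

All three speeds were drips, so I know nothing yet about fast addition. Vesicles that land early flip their charge and probably grab those that land late. That could spoil every dripped batch about equally.

I'll work out each delivery time as volume over rate, then run replicates of one old speed, roughly 250 µL/s (four seconds per milliliter), and a single squirt. Each goes into excess polymer stirred at around 1000 rpm, with nothing else changed. The winner is whichever consistently stays nearest the starting size and polydispersity. The draft's sentence survives only if the squirt is no better either.

Surface charge can't pick the winner, because clumps get coated too. I'll want electron microscopy on the final choice.

If aggregates linger, I can increase stirring, dilute the vesicles or make them more highly charged. I'll also move the polymer level both ways, since skimping causes clumps while extra can enlarge particles. The evidence for going fast is narrow, so my own comparison has to decide this.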